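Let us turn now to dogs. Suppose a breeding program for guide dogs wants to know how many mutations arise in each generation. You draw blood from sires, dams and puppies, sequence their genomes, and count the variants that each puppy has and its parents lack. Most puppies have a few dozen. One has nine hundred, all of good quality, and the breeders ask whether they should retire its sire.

Before you blame his sperm, remember that you sampled blood. If cells missing a chromosome segment have taken over either parent's blood, that parent can transmit variants you never saw. The puppy really carries them, so they pass your filters.

Plot the nine hundred by position. True hypermutation scatters across the genome. If they crowd into one region, ask whether either parent has lost heterozygosity there compared with other dogs. Inbreeding also produces homozygous stretches, so confirm in another tissue. Then mask the region and recount. An ordinary remainder gives no evidence against the sire.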